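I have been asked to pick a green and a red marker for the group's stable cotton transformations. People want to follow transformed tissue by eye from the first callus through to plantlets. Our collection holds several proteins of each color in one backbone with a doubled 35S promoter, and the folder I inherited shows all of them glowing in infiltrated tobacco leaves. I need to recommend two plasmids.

A quick pick from those tobacco pictures could leave us with a marker that vanishes months into regeneration. Even callus pictures could mislead me. G3GFP, sfGFP and Clover all look strong there, yet G3GFP goes pale in somatic embryos while the other two hold up. Nobody knows why, but the shared promoter can clearly work at that stage.

I will provisionally recommend sfGFP and tdTomato. Anyone making a fusion can consider mCherry, which is dimmer than tdTomato but half its size. I will leave out mRuby2, which is weak in callus and hard to see in embryos.

Any other variant must go through regeneration beside my reference of that color, in the same vector. I will image several independent lines as callus, stage-matched embryos and organs, holding settings constant within each color and subtracting empty-vector background. If candidate brightness divided by reference brightness drops across lines after differentiation, I will suspect the protein. If both dim, I will examine the promoter or tissue.

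These rankings are qualitative and rest on one cultivar, so our first regeneration should double as a check.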